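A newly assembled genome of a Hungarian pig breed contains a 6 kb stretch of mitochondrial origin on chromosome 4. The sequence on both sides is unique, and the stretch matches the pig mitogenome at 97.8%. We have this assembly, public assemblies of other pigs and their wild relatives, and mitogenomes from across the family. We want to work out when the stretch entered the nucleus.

An insertion inherits the mitochondrial substitutions accumulated before its transfer, then changes slowly. Take a reconstructed ancestral mitogenome of age T. At sites where ancestor and modern mitogenome differ, let f be the fraction at which the insertion has the modern base. A steady clock gives f = (T − age)/T, so age = (1 − f) × T. This suits insertions under about 10 million years old and above 80% identity, using alignments over 150 bp outside the control region.

However, we observe a consensus of reads, and mitochondrial reads are abundant. If they outvote nuclear reads during assembly or polishing, modern bases replace old ones while the flanks stay correct. Both f and identity rise. Moving from 90% to 98% identity shrinks a distance-based age about fivefold. This mechanism is inferred, and most loci seem unaffected, so each needs testing.

Orthologues descend from one transfer and should therefore have nearly equal identities. Locate the flanks in independent assemblies, align every copy to the same doubled mitogenome, and compare percentages. If yours stands several points higher, rebuild it from flank-anchored long reads before calculating f. Report a range, checked against which species share the insertion.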